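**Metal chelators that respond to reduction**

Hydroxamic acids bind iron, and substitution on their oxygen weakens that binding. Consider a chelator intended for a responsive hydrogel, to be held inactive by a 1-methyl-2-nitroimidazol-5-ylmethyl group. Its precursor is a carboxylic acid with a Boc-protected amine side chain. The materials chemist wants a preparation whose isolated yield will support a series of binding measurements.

The identity of the blocking group decides this synthesis. Benzyl and nitrobenzyl hydroxamates are readily obtained by coupling an acid to the appropriate alkoxyamine. The alkoxyamine bearing this nitroimidazole, however, has proved unstable in laboratory use, so the analogy may yield little product. Alkylating a preformed hydroxamic acid removes any need for it.

With the side chain still protected, the precursor is stirred in dry THF with carbonyldiimidazole (1.5 equivalents) for 4 hours and then hydroxylamine hydrochloride (2.0 equivalents) for 19 hours. The isolated hydroxamic acid is deprotonated in dry DMF with sodium hydride (1.5 equivalents, −5 °C, 10–20 minutes). The chloromethyl nitroimidazole (1.1 equivalents), a hazardous alkylating agent, is added, and the reaction spends 18 hours at room temperature. Batches must stay small and unheated to guard against runaway of the hydride and solvent.

Alkylation yields of around 70–85% are established for small-scale work on the protected drug di-Boc panobinostat. A chelator is a new substrate, so try a small portion, verify the methylene's attachment to oxygen by carbon NMR, and then process and deprotect the remainder.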